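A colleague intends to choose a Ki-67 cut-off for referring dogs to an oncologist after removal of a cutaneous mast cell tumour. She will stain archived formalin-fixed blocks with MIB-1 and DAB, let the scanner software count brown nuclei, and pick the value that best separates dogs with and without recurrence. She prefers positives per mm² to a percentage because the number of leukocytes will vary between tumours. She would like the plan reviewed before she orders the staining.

The plan needs a check on whose nuclei are being counted. Leukocytes do more than enlarge a denominator. Granulocytes can stain weakly, some reactive stromal cells label, and the software accepts them as positives. Dividing by area keeps all of them, so her cut-off could partly reflect the tissue reaction. I recommend these steps.

1. Outline each tumour, leaving out ulcerated areas, adnexa, larger vessels and lymphoid follicles.

2. Classify inflammatory cells relative to tumour cells as under 1%, 1–10% or over 10%, the last being marked. Note abundant reactive stroma too.

3. Measure mean DAB at each nuclear centre, from 0 (darkest) to 255. Start with below 70 as strong, 70–120 as moderate, 120–170 as weak and above 170 as negative, adjusting for her software.

4. Before scoring the archive, identify about 100 called positives by morphology on a few inflamed slides, recording each one's intensity class. This matters most, because it decides what she should measure.

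5. If nearly all are tumour cells, keep the all-positive count. If other cells make up a sizeable share but few of the strong nuclei, first try strong nuclei per mm² beside density and percentage. It follows manual hotspot scores better than percentage does, though it misses paler cycling tumour cells and has not been shown to remove granulocyte bias. If other cells are common among strong nuclei, or cannot be identified, try KIT and Ki-67 double labelling. Histiocytes and reactive stromal cells often look like tumour cells.

6. Derive the cut-off with and without the marked class, and keep both results. Markedly inflamed tumours tend to score higher, but some may truly proliferate faster, and discarding them could lose the very dogs she wants to find.

Unless she restricts counting to mast cells, the referral rule should label scores from markedly inflamed or stroma-rich tumours unreliable, and those dogs should be assessed on their other clinical and histological findings.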